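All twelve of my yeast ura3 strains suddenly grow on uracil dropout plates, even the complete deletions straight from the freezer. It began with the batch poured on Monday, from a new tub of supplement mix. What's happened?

Monday's plates almost certainly contain uracil, most likely from the new supplement. Complete ura3 deletions cannot revert, so your strains should be fine. The tub may be complete mix or a different dropout, or it may have been mislabeled. Read its ingredient list first. Otherwise, suspect a pouring error, such as using yeast extract instead of yeast nitrogen base.

To confirm, make small batches with the new mix and an old or borrowed uracil dropout mix, keeping everything else identical. Streak a deletion strain and a Ura+ control thinly on both, and incubate at 30 °C for two or three days. The control should grow on both.

- If the deletion grows only with the new mix, replace the tub and send the supplier the lot number.
- If it grows on neither, Monday's batch was made or labeled incorrectly, and you can simply repour.
- If it grows on both, replace the shared ingredients, starting with the nitrogen base.

Set aside the remaining plates and any liquid medium from that tub. Repeat selections made on them, or replica plate onto verified dropout plates to recover real transformants. If you need plates before new mix arrives, use 6.7 g/L nitrogen base with ammonium sulfate, 2% glucose and 2% agar, adding only the other nutrients your strains require.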